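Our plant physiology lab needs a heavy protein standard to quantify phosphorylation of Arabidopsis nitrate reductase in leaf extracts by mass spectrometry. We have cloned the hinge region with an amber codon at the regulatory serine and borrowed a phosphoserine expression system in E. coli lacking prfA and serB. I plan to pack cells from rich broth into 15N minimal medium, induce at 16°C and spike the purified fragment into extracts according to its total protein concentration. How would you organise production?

I would replace the packed, cold culture. Deleting prfA removes release factor 1, leaving near-cognate tRNAs free to put ordinary residues at the amber codon. Under your conditions the prep could look abundant yet be only a tenth phosphorylated. You would then overestimate the leaf phosphopeptide about tenfold.

Grow a non-inducing starter overnight and dilute it a hundredfold into complete 15N medium, such as Celtone complete. Shake at 37°C until OD600 reaches 0.6–0.8, then add 1 mM IPTG without concentrating the cells. Keep expression at 37°C unless poor solubility pushes you towards 25°C.

Something like 80–90% phosphorylation is a reasonable hope, though it is not established for every site. Test 25, 30 and 37°C in the unlabelled medium first, and favour fidelity over yield. Use a Phos-tag gel with an unphosphorylated control, dividing shifted intensity by the combined shifted and unshifted intensities.

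Repeat that measurement on the heavy batch and confirm the residue by mass spectrometry. Finally, multiply total protein concentration by the phosphorylated fraction to obtain the concentration of your phosphorylated standard.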